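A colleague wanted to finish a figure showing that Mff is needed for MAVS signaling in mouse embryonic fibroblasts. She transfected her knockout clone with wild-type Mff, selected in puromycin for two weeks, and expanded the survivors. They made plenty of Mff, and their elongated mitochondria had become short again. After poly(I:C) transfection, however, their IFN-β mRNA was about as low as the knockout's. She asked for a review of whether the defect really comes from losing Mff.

Most people would first derive another knockout clone, assuming that this one carries an unrelated defect. That is premature. Stably expressed wild-type Mff can become excessively phosphorylated at serine 146, an AMPK site. Phosphorylated Mff favors fission, while unphosphorylated Mff supports MAVS clustering. Her strong band and short mitochondria therefore do not show that antiviral function is back.

The changes that matter most are to express Mff transiently and to check its phosphorylation.

1. Put full-length Mff with an N-terminal FLAG tag in pcDNA3.1. Find the AMPK site in that isoform, since splicing shifts its number.
2. Lipofect knockout cells, starting with about 1.25 µg per well of a six-well plate, and omit selection. Give parental and knockout controls equal amounts of empty vector. Include unstimulated wells, because plasmid DNA alone can induce interferon.
3. Allow roughly 24 hours for expression, adjusting this with a pilot blot for total and phosphorylated Mff. Keep the cultures well fed, as energy stress activates AMPK.
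4. Transfect 1 µg/mL low-molecular-weight poly(I:C) and collect RNA about eight hours later. Waiting longer can conceal the defect, because the parental response declines while the weak knockout response lingers.
5. Divide the phosphorylated Mff signal by total Mff for the transient cells, the selected line and parental cells. Look also for slower migration. Treat reference wells for two hours with 2 mM AICAR for high phosphorylation or 20 µM compound C for low phosphorylation.
6. Accept rescue when IFN-β exceeds the empty-vector knockout and mitochondrial MAVS staining turns from diffuse to punctate.

If she needs a permanent line, she should use non-phosphorylatable S146A, with wild-type Mff, phosphomimetic S146D and empty vector alongside. S146A restores cytokine induction but largely escapes normal regulation by AMPK.

The evidence is limited to plasmid-selected fibroblasts, and why phosphorylation rises is unknown. Low-copy viral, inducible and knock-in expression remain untested, so each would need the same blot.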